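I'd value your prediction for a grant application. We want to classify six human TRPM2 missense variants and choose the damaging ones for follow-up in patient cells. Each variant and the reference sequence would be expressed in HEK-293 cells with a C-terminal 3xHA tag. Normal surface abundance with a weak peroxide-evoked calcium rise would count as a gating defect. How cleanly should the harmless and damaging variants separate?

Expect poor separation, because even your reference will look gating-defective. That tag leaves human TRPM2 on the surface while removing nearly all its peroxide response, so harmless variants would meet your criterion. ADP-ribose currents from the tagged reference will be small as well.

Rebuild the reference with a stop immediately following the first HA, which brings back most of its function. Check it beside untagged and mock controls, using both peroxide imaging and recordings at matched ADP-ribose and pipette calcium. Then make and classify all six variants in that validated background.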